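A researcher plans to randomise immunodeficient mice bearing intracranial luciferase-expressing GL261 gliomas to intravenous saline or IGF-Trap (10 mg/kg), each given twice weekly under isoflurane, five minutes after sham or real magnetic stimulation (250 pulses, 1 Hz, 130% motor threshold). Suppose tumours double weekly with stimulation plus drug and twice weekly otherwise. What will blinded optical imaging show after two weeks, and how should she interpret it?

Over two weeks, weekly doubling gives a fourfold increase in tumour cells, while doubling twice weekly gives a sixteenfold increase. For light output to follow those numbers, luciferin must reach the tumour, living cells must oxidise it using ATP and oxygen, and the photons must escape through brain and skull.

Delivery deserves attention because stimulation may open the blood–brain barrier, admitting more luciferin as well as more drug. Erasing the expected difference would require four times as much light per cell specifically in the combination group. Barrier opening should be transient, however, and nothing in the plan requires imaging during it. The stimulation-plus-saline group would also share any such boost. Imaging before treatment sessions, at a consistent time after luciferin injection, keeps this effect small.

At the later steps, larger tumours can become hypoxic and lose more light to absorption, which would somewhat compress the difference. Conversely, IGF blockade could reduce luciferase production or cell metabolism. It would have to cut output per living cell by about 75% to imitate the whole result, which is unlikely with a constitutive reporter. Dimming alone would also tend to produce a step down in signal, whereas slower growth produces a steadily widening gap. Expressing each mouse's signal relative to its own baseline largely removes differences in implantation depth.

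Imaging should therefore show roughly a fourfold rise with stimulation plus IGF-Trap and roughly a sixteenfold rise in each of the other three groups. The combination ends at about a quarter of the control signal, or 75% lower. She should conclude that the combination halves the growth rate, while neither treatment works alone at these settings, and that the tumours are still growing. This fits stimulation improving drug entry into the brain, although establishing that mechanism would require measuring IGF-Trap in the tumours.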